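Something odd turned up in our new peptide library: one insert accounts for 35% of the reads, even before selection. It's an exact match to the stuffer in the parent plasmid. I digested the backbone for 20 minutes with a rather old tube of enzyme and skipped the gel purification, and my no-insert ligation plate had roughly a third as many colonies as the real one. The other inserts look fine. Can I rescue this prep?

Yes, very likely. The stuffer reads and the no-insert plate both point to uncut or singly cut, religated parent vector, and the other 65% should be a usable library.

If the stuffer has a restriction site absent from the backbone and fixed insert flanks, digest about 1 µg of library plasmid with that enzyme for one to two hours. Your cloning enzyme also works if ligation destroyed its sites. Clean up and electroporate without ligating, since linear DNA transforms very poorly. Aim for at least ten times as many transformants as library members, then check about 20 colonies by PCR or sequence shallowly. You will lose any random inserts containing the site, so choose an eight-base cutter if possible.

Without a suitable site, you can filter out the stuffer reads and sequence about 1.5 times deeper. That is fine provided the parent doesn't outgrow the library under selection, which a short pilot will show.

Otherwise, rebuild. Digest for two to three hours with fresh enzyme, dephosphorylate the backbone if your inserts are phosphorylated, and gel purify it. Scale up only once the no-insert plate has under a few percent of the real plate's colonies.

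Keep some of the original prep untouched, and discount your diversity estimate by about a third, because the colony count included parent.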